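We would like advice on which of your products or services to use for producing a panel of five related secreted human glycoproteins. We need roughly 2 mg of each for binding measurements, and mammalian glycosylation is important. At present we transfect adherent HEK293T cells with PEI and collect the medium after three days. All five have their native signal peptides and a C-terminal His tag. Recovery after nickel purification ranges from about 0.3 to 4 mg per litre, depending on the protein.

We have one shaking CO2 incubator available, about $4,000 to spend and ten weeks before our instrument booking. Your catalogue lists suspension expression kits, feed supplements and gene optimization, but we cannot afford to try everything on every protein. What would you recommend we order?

I'd order one high-density suspension HEK293 expression kit, including cells, medium, transfection reagent and its matched feeds, and reserve gene optimization for your one or two weakest proteins. At 0.3 mg/L, your worst needs about seven litres of adherent medium. Suspension systems often improve volumetric yield severalfold or more, which could bring that to around a litre while retaining human cell glycosylation.

As budget allowances, pending a current quote, set aside $2,500 for the kit and extra medium, $700 for genes, and $800 for vented flasks and resin. Check that cells are included, since they can be a large part of the cost. Skip additional feed supplements.

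Spend the first two to three weeks establishing the cells, typically at 37°C, 8% CO2 and 125 rpm on a 19 mm orbit. Then test all five existing plasmids in 30 mL cultures with about 1 µg DNA per mL, harvesting at days five to seven. Scale each from its purified yield, aiming for 3 to 4 mg to cover losses.

Meanwhile, blot cells, medium and nickel flow-through from your current system for the weakest two. Little protein anywhere makes gene optimization worth ordering immediately. In that case, also move the existing inserts into a borrowed vector with a different 5′ untranslated region, since a vector can limit one coding sequence while suiting its relatives. This is cheap but may not help, so compare old and new constructs in the pilot. Protein retained in cells points to secretion or folding, so try a different signal peptide or expression at 32°C. Protein in the flow-through means capture is the problem, so exchange the medium into binding buffer or use a strip-resistant nickel resin. Plan on one of those for suspension harvests anyway, because some media strip ordinary resin.

Run production in weeks five to seven, leaving time for size exclusion, which removes aggregates that distort binding measurements, and one repeat. If the kit exceeds your budget, suspension HEK293 cells with your own PEI are cheaper, and your best producer needs only about a litre of your present culture. If one protein remains below 1 mg/L in the pilot, get a quote for outsourcing that one before committing more medium.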